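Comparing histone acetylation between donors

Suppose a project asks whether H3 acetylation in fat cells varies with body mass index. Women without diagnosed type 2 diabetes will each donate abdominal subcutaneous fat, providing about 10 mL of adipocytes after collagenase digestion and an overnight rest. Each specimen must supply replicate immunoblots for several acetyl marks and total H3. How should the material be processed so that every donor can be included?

The comparison depends on recovering enough histone from everyone. Pelleting nuclei through sucrose/NP-40 before extraction gives uneven yields, so some donors could run short. Extracting whole adipocytes in acid supplies two to three times as much protein and retains essentially all H3 and most H2B.

Drain the washed cells, add 0.33 M sulfuric acid, and immediately give five Dounce strokes. Spin at 250 × g for 10 minutes and discard only the oil. Resuspend the pellet in the aqueous layer and rotate for 2 hours at 4°C. Centrifuge at 100,000 × g for 60 minutes at 4°C, bring the supernatant to 25% trichloroacetic acid, and leave it on ice overnight. Repeat that centrifugation and wash the pellet four times with ice-cold acetone.

One packed-cell volume of acid is a starting guess, to be confirmed by blotting equal cell equivalents of cells and extract for H3 and H2B. Budget for roughly 100 µg of protein per donor, about two-thirds histone by gel staining. Prepare every specimen this way, and normalize each acetyl signal to total H3.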